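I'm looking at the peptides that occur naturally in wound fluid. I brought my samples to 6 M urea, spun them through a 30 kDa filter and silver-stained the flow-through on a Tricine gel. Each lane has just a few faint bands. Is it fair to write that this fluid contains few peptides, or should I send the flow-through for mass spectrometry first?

Best answer: Re-extract before doing either. Urea alone recovers peptides poorly through these filters, and mass spectrometry cannot find what never reached the flow-through.

Take three aliquots of one original fluid. Prepare one in 6 M urea, one in urea with 0.05% RapiGest, and one in urea with 0.1% trifluoroacetic acid. Leave them for 30 minutes at room temperature, then filter. If an additive brings out more bands, your extraction was limiting. Keep whichever buffer gives the most unique peptide identifications. Meanwhile, describe your bands only as what urea alone recovered.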